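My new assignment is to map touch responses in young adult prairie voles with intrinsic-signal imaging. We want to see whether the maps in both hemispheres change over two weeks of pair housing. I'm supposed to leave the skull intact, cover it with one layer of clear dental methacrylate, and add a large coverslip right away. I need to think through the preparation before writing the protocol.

The glass would go onto one wide, wet layer of cement. In mice, that leaves permanent blind patches, so I should expect gaps in vole maps too. UV-cured NOA61 leaves fewer in mice and shows more surface vessels.

Why is unsettled. NOA61 stays liquid until illuminated, which may help by allowing time to remove defects. Alternatively, cement may cure unevenly under glass, in which case thin coats might suffice. Neither possibility changes my first choice.

I'll dab NOA61 centrally on clean, dry, chemically untreated bone, remove bubbles, lower the coverslip, and top up from the rim. Most importantly, I'll clear any remaining bubbles under magnification before they become permanent. With the eyes covered, I'll cure at 310–330 nm for two to five minutes, only until solid, to limit heat.

Labs get different results, and voles may differ too. I'll blind-score about three cadaver windows per method after an hour, which can rank patchiness but won't explain it, then check live clarity weekly. I'm writing NOA61 into the protocol.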